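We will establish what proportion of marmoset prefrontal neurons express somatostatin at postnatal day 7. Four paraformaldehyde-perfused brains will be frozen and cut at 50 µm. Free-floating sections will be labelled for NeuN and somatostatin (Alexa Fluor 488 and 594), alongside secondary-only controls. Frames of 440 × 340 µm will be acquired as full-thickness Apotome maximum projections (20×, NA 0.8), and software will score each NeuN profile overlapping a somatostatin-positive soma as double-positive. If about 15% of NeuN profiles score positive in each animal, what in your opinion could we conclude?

The critical detail is that overlap is scored on a maximum projection through 50 µm of tissue. The Apotome separates focal planes, but projecting them discards that depth information. Neuronal somata are roughly 10 µm across, so a somatostatin cell can appear to overlap neurons lying well above or below it.

This would be tolerable if neurons were sparse enough that such coincidences were rare, but neonatal cortex is densely packed. At a rough density of 50,000 to 100,000 neurons per cubic millimetre, each frame would contain about 375 to 750 neurons. Two 10 µm profiles touch when their centres fall within 10 µm, giving a target area of about 300 µm² around each somatostatin soma. On average, roughly 0.8 to 1.6 unrelated neurons would lie within it. False positives could therefore be as numerous as true ones, and a real proportion of around 6 to 8% could yield your 15%. The exact inflation depends on density, the overlap threshold and how the software handles merged profiles, so no simple correction is reliable.

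Agreement among four animals offers no protection, because each has the same geometric bias. Secondary-only controls cannot reveal it either, since both signals are real staining, merely in different cells.

You could conclude that somatostatin-positive somata are present and that about 15% of projected NeuN profiles overlap one. You could not conclude that 15% of neurons express somatostatin, and the true figure is probably substantially lower.

The remedy is to retain the z-stacks, sampled at roughly 1 µm steps, and score in three dimensions. Require somatostatin cytoplasm to surround the same NeuN-positive nucleus across consecutive planes, and count all neurons in the same volume, using an optical disector or validated 3D segmentation at depths where both antibodies penetrate. The same sections can then give you the proportion you want.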